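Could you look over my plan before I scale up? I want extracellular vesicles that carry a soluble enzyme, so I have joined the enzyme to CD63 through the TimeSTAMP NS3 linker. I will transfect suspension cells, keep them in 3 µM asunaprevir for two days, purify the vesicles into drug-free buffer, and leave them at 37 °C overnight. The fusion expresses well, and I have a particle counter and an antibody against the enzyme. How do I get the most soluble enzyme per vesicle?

Your inhibitor is present the whole time the vesicles are forming. Expect them to contain intact fusion and almost no free enzyme, even after washing and days of warming.

Leave asunaprevir out from transfection through purification. Cleavage appears slow enough that some fusion is sorted before it splits, so you can load without protection. Harvest at about 48 hours, purify, and use or freeze the vesicles straight away.

Keep one small flask in 3 µM drug as an uncleaved reference, and express unanchored enzyme in another. Blot the lysates and equal particle numbers. Record free/(free + fusion), but pick the condition with the most free enzyme per particle. If that amount is too low, change production and make a new batch. A Synechocystis DnaB mini-intein linker carrying C1A and S155D is the next thing to try.

This advice rests on limited blots with Cre as the cargo. Check your enzyme by comparing aliquots held for 0 and 24 hours at 37 °C, and assume cleavage has ended unless the free band grows.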